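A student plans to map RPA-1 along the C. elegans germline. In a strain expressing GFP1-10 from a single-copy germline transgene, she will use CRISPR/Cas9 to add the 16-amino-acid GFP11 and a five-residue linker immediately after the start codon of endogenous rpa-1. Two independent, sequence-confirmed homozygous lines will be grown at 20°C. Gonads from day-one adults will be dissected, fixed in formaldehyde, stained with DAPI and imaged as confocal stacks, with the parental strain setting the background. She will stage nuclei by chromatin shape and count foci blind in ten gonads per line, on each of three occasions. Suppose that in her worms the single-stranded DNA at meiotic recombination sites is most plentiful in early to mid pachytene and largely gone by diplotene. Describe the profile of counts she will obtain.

The first thing to consider is whether the tag leaves RPA-1 working, since the assembled GFP adds about 27 kDa to a protein essential for replication and repair. To reshape the profile, it would have to block loading onto single-stranded DNA or substantially delay repair. Defects that severe should show up in homozygotes as sterility, dead embryos, extra males or abnormal diakinesis chromosomes. A linked N-terminal tag also sits away from the main DNA-binding domains, so serious impairment is unlikely. Comparing broods and DAPI bodies with the parent is a sufficient check.

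Split GFP also takes time to assemble and mature, which could delay the signal. However, nuclei spend many hours in pachytene, and foci recruit from a nuclear pool that can already be fluorescent. The unbound pool may hide some faint foci, lowering the counts without moving such a broad peak.

She should therefore see counts that follow the recombination intermediates. They will be low at meiotic entry, rise through the transition zone, peak in early to mid pachytene, fall through late pachytene and approach zero by diplotene and diakinesis. Both lines should give the same shape. Diffuse nuclear fluorescence may persist after the foci disappear, and some distal nuclei will show bright or granular signal from mitotic or premeiotic replication, which she should score separately. The peak count will represent the sites visible at one moment, so it will be lower than the total number of breaks made.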